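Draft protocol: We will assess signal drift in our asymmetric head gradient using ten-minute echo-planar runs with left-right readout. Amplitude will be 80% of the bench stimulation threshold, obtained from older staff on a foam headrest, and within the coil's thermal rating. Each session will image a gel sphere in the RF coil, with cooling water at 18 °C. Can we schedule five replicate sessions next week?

Comments: A bench threshold is being carried into the scanner, which can mislead when real subjects are more sensitive than the test group. The face-stimulating left-right threshold can fall by well over 20% in that move, probably in part because users are younger or lie deeper in the coil.

For that to matter, however, there must be nerves in the field. Your subject is a gel sphere, so the bench figure merely selects an amplitude, and the schedule can stand.

1. Book the five sessions.
2. Center the sphere and let it reach room temperature.
3. Run at the planned amplitude, and compare drift across sessions.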